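In C. elegans lifespan assays, spermless females that never mate lose over half their number to vulval rupture, while very few dry out on the dish wall. After a 24-hour mating, rupture is rare, but about half die from eggs hatching internally. Only about 45% of either group die of old age, so a cohort sized like an ordinary hermaphrodite assay yields about half the deaths you need. Your best bet is to start two to three animals per required death.

This holds for fog-2(q71) females kept singly on OP50 at 20°C, either unmated or given three wild-type males for 24 hours. Check before relying on it with other mutations, diets or temperatures. Usual cohort sizes still suit self-fertile wild-type hermaphrodites, of which about nine in ten remain. Once mated, they too lose about half to internal hatching.

Results differ between labs, so anyone without their own loss rates should first follow about 30 unmated and 30 briefly mated females side by side until death. Update each group's loss rates from this pilot, leaving a safety margin because small samples give only rough estimates.

The cause of rupture is unknown. Females without sperm rarely ovulate, so retained oocytes are one possibility. Mating might relieve that burden, or vulnerable females might simply die of internal hatching before they can rupture. The planning is the same either way.

1. Calculate the age-related deaths needed per group. For 80% power at two-sided 5% significance, this is about 16 × (standard deviation / difference)². With a five-day standard deviation, detecting a three-day difference takes about 45 deaths.
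2. Divide by expected retention, trying 0.40–0.45 first, or 0.33 for caution. Obtaining 45 deaths then takes roughly 100–135 animals per group.
3. Allow separately for failed matings. With wild-type hermaphrodites, expect about 30% to fail and only a quarter of the starting cohort to remain after all losses.
4. Define exclusions in advance, including rupture as the intestine extruding through the vulva. Record the day and cause of every loss, and tabulate them by group, because similar totals can hide different causes.
5. Report lifespan as applying only to animals that escape rupture and internal hatching. Larger cohorts do not remove selection bias, so repeat the comparison counting both events as deaths.

By default, budget for only 40–45% of each group to die of old age, and check that rate in your pilot before starting the full experiment.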